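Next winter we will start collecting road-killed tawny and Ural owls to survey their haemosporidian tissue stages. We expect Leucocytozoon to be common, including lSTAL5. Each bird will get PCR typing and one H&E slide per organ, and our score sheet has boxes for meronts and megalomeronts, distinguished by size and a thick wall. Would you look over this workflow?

Keep spare serial sections, because that thick wall can belong to a vessel containing apparent meronts. So far this is documented only for lSTAL5 in a few tawny owls, so check your Ural owls without assuming it. Whenever a walled Leucocytozoon structure lacks a central body, stain for smooth muscle actin, look for lining cells, erythrocytes or branches, and examine more levels. Tick megalomeront for a central body within one enlarged host cell. Add a box for "intravascular cluster consistent with meronts," requiring mural or encircling actin, vascular features and no central body. Record everything else as undetermined.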